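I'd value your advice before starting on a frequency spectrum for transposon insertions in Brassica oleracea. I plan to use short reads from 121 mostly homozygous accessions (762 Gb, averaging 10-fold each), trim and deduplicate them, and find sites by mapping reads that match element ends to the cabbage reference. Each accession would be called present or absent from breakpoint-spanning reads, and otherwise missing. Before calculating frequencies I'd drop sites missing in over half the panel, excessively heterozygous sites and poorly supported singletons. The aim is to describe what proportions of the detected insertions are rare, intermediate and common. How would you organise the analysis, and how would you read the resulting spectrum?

Let's follow one insertion from the plant to the histogram. First it has to appear in the reads, so we ask whether tenfold coverage is too thin. With reads of 100–150 bases and about 20 needed on each side, we expect roughly six or seven spanning reads per junction. Mostly homozygous material puts all of those on one allele. Under ideal sampling, we get none well under 1% of the time, and fewer than three roughly 5% of the time, and an insertion offers two junctions. Real coverage is less even, but usable depth would have to fall to around two reads before missing calls became widespread.

Next the read has to find its address. We will lose some sites in repeats, duplicated regions and sequence absent from the cabbage reference. The missingness and heterozygosity filters remove many such unreliable loci. That would matter for a census of all insertions, but our aim is to describe those detected.

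Finally the site has to survive filtering. A singleton has only one carrier in which to be discovered, so we lose more singletons than common insertions. At this depth the loss should be modest, and we can show its size by moving the support threshold.

So we can proceed as planned. We pool discoveries, merge both ends of each insertion into one locus, genotype every accession at every locus, and filter. We then divide carriers by successfully called accessions, never counting missing as absent. We plot the full spectrum and report declared bins, say below 5%, 5–50% and above 50%, showing singletons, fixed sites and reference versus non-reference insertions separately. We read those proportions as a sound description of detectable insertions in this panel, with the rarest class slightly undercounted. An excess of rare insertions is likely, though it would not by itself distinguish recent transposition from selection or crop history.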